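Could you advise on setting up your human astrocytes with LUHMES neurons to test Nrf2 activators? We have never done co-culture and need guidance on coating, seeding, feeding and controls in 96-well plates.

I would seed predifferentiated LUHMES onto established astrocytes, but choose the medium first. Advanced DMEM/F12, the usual LUHMES base, can raise basal astrocytic Nrf2 enough to mask Keap1-directed activators. Pilot Neurobasal/B-27, checking NQO1 baseline and induction in astrocytes alone against their maintenance medium.

- Coat overnight with 50 µg/mL poly-L-ornithine and 1 µg/mL fibronectin, then rinse. Fill edge wells with PBS.
- Seed 10,000 astrocytes per well three days ahead.
- Predifferentiate LUHMES separately for 48 hours in Advanced DMEM/F12 with N2, 2 mM glutamine, 1 µg/mL tetracycline, 1 mM dibutyryl-cAMP and 2 ng/mL GDNF.
- Rinse away any serum and add 40,000 LUHMES in Neurobasal/B-27 with those last four additives, confirming they still differentiate. Half-feed gently every two days.

On differentiation day 6, treat for 24 hours, then challenge with a stressor titrated to half-maximal damage. Include vehicle, compound-only, both monocultures and 2 to 5 µM sulforaphane, confirming NQO1 induction in co-culture. Score neurons by beta-III tubulin imaging, since ATP includes astrocytes.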